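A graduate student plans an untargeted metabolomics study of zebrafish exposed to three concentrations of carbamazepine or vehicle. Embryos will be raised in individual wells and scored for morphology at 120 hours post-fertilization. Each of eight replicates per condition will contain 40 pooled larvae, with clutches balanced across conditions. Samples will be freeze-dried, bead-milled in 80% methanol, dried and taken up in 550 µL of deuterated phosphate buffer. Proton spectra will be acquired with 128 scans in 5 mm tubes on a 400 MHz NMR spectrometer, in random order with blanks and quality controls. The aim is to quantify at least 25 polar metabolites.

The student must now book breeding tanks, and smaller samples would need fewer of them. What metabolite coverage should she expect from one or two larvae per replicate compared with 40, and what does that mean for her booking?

NMR signal depends on how much of a compound is in the tube, so we can estimate coverage from the size of a larva. At 120 hours, one contains very roughly 0.3 µL of water. Transferring its metabolites into 550 µL dilutes them nearly two thousandfold, even with perfect recovery. A metabolite at 1 mM in the animal ends up near 0.5 µM from one larva, 1 µM from two and 20 µM from 40.

With 128 scans at 400 MHz, reliable quantification needs something like ten to a few tens of micromolar, depending on the probe and the shape of the peak. One or two larvae might therefore show traces of a few very abundant compounds, such as taurine or creatine, but probably nothing across most of the spectrum.

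Could longer acquisition compensate? Signal relative to noise grows with the square root of the scan number, so twentyfold less material needs 400 times as many scans. A ten-minute spectrum becomes nearly three days. Better extraction cannot close the gap either, since we have already assumed no losses. Measurements on single larvae call for different equipment, such as microcoils or a mass spectrometer.

It is tempting to conclude that 40 must be enough, but the same arithmetic applies to that number. Such a pool should reveal metabolites present at around a millimolar or more in the animal, including the major amino acids, lactate and several osmolytes. That plausibly means somewhere between a dozen and thirty compounds once overlap is allowed for. We can be very confident that two larvae will miss the target of 25, but only moderately hopeful that 40 will reach it.

She should therefore book for the full pools. Four conditions with eight replicates of 40 require 1,280 larvae, or roughly 1,700 eggs if a quarter are lost. Before the main exposures, she should take one spare pool of 40 through the exact protocol and count the quantifiable metabolites, while there is still time to increase the booking.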